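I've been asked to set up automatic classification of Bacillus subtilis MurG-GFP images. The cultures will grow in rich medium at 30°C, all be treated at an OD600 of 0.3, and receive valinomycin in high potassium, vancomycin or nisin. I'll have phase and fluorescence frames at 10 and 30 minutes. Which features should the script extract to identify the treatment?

Growth phase alters the native pattern, but treating everything at one density takes care of that. The harder issue is that I'm working backwards from a marker's distribution to a cause. Several causes can crowd a marker into bright patches, and a detector tuned to those patches will dismiss the fainter evidence as background.

Here the patches are large MurG foci, which all three drugs produce. A threshold scaled to the brightest spot could erase the small foci and make valinomycin look like vancomycin. Subtracting each cell's diffuse signal could hide nisin as well.

So I need to preserve what lies outside the big spots. Valinomycin clusters fluid domains, probably via MreB, leaving MurG on the membrane in large foci and some surviving small ones. With vancomycin the small ones disappear, and with nisin fluorescence also moves into the cytosol.

I'll reject cells that have lost phase density, then extract large foci, small foci and interior intensity as three features, setting small-spot sensitivity on untreated cells. Because the patterns are qualitative, I'll check the output by eye. I'll also keep the time points apart, since fewer small foci survive longer valinomycin treatment.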